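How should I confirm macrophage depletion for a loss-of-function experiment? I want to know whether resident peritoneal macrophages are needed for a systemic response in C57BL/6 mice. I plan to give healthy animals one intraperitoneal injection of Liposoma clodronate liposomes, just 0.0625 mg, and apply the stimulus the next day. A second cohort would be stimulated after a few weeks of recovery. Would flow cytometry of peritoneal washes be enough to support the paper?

Data from this design come from two different places: the wash samples the cavity, while the response reflects every tissue the liposomes reached. Your injection will clear the F4/80-high cavity macrophages, and within a day it will also remove most Kupffer cells. A lost response and an empty wash could therefore go together even if the liver were responsible.

Set aside three or four mice for liposomes, given in 250 µl PBS, and the same number for PBS alone. At 24 hours, count total and TIM4-positive macrophages in the wash, liver and omentum.

Stain the recovery cohort for TIM4 too. The liver fills up again with Kupffer cells that lack it, so normal totals do not show a return to the starting state. Draw your Kupffer gate to include those cells.

A claim about the cavity needs separate evidence. You could try restoring purified cavity macrophages, tracking where they settle, although a rescue may not cleanly distinguish the tissues. For this paper, collect all three sites and describe any change as the result of depleting macrophages in several tissues.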